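Would your result survive if you had started from different material, or picked up a different ruler? In vaccine research, antibodies from two cohorts of identically immunized rabbits can differ in how well they inhibit a parasite. Nobody knows why, and the scatter within either cohort gives no warning.

In the study of teeth, a rule predicts the third molar's size from the first two. The same specimens can overshoot by length and undershoot by area, because width changes differently along the jaw. In both cases, the error bars leave out something that can change the verdict.

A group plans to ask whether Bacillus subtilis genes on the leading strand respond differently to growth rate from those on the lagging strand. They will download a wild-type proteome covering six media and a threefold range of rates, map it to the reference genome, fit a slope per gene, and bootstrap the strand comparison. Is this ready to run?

One download amounts to one rabbit cohort, and its measurement pipeline to one way of sizing teeth. Every bootstrap sample inherits both. In B. subtilis, expect roughly a third of slopes to switch sign between datasets, probably from a mixture of error and real responses to the conditions. A strand difference could therefore be missed or inverted, though only independent data can show whether this one is.

The group should first add every other wild-type, steady-state dataset spanning at least twofold in growth rate. Unlike length and area, these measurements can be converted to one quantity, each protein's fraction of all copies, so averaging makes sense. They should fit its logarithm against growth rate within each dataset, combine each gene's slopes by inverse-variance weighting, and show each dataset's strand comparison beside the consensus. They should then redo the analysis on about 100 random subsets of conditions at several sizes. If the standardized difference keeps growing up to the full set, they are probably underestimating it.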